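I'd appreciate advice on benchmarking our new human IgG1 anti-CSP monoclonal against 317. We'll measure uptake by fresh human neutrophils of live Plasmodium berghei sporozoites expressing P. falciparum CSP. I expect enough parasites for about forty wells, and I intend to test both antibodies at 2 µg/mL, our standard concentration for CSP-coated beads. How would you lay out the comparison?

Start at 5 ng/mL. With parasites and neutrophils spun together, 317 drives robust uptake at that dose, although bead uptake is mostly lost below 100 ng/mL. Beads can rank your antibodies, but they can't set parasite doses. Give each antibody a matched Fc-silent N297G control, and require uptake clearly above it. Your new antibody may need more than 317, so shift upward if it responds only at higher doses. Once 5 ng/mL works, compare the two across 125 to 0.04 ng/mL, retaining one 1 µg/mL point.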